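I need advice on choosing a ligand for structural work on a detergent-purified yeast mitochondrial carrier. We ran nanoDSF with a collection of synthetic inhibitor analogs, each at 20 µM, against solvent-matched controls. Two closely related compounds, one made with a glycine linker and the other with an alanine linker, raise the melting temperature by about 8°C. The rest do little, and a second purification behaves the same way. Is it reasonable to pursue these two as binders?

Yes, treat both as candidate binders and move on to ordinary confirmation.

Free glycine and alanine become misleading at concentrations such as 10 mM, where they can lend even unrelated carriers about 0.5–1°C of stability. Hits of that kind need a comparison across carriers with other substrates. Your compounds contain those amino acids only as linkers and act at 20 µM, a concentration five hundred times lower. That background effect cannot account for your large shifts, and it gives you no reason to purify a panel first.

Start by confirming the identity and purity of fresh stocks. Run each compound without protein to check for fluorescence, and inspect the raw melting curves for a clean transition. Next, titrate around the screening concentration at constant solvent content, subtracting the solvent control's Tm from each value. If you need an affinity, use an independent binding measurement such as calorimetry.

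For structural trials, choose whichever compound stays soluble and gives the cleaner size-exclusion peak with the carrier. Describe it as a stabilizing ligand until you have tested whether it inhibits transport.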